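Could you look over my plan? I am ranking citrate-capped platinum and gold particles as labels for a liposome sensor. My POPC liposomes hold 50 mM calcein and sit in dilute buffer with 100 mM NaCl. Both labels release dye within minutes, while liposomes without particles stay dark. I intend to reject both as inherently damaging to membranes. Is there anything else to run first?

Repeat the assay with sucrose replacing NaCl. Citrate-stabilised gold can make phosphocholine vesicles leak in saline yet bind with negligible leakage in low salt. Your dark blank cannot reveal damage that needs salt and particles together. Platinum may behave differently, so test both.

Match both media to the liposomes' measured internal osmolarity, keeping buffer, pH, vesicle batch and particle-to-lipid ratio constant. Follow each with and without particles, then lyse with Triton for total signal. If release occurs only in NaCl, call it salt-dependent. That label may still suit a low-salt sensor.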